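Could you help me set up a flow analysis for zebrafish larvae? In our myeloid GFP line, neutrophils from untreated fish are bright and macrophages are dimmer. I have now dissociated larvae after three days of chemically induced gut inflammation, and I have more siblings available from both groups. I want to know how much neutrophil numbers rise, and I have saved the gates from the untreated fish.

Check that brightness still separates these cells in inflamed larvae before counting. Activation can change promoter activity. In LysM-EGFP mice, for example, normally distinct neutrophils and monocytes largely overlap during established splenic Listeria infection. Your line may behave differently and needs its own test.

Identify both cell types with independent, validated markers in treated and untreated siblings, then overlay their GFP histograms at identical settings. Keep your gates if they still divide the populations correctly. If the peaks overlap substantially, count by the independent markers and report GFP-only data as pooled myeloid cells.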